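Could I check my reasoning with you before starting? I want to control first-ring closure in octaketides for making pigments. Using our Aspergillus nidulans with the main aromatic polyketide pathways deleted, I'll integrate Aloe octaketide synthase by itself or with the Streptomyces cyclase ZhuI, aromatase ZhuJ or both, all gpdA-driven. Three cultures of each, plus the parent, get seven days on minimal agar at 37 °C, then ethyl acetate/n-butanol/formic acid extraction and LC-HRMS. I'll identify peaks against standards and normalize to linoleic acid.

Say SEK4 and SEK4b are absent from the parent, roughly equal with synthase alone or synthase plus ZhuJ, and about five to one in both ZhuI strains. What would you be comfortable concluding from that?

I start from the two folds: SEK4 comes from C7–C12 first-ring closure and SEK4b from C10–C15. A roughly equal mixture is what I'd expect from an unguided chain, and ZhuI should favour SEK4. Could the handling produce the same shift?

Formic acid does more than aid extraction, since it can dehydrate both compounds, especially while slowly evaporating butanol keeps them warm and concentrated. To create this result, though, it would have to remove about 80% of SEK4b relative to SEK4, and only in the ZhuI strains. The same solvent should dominate the acidity of every extract, so I find that unlikely, and the dehydrated products will be visible in the same LC-HRMS runs. Unequal partitioning into ethyl acetate, retention in agar or adsorption to filters should likewise affect all strains similarly.

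Acidic butanol could also esterify a little linoleic acid, whose abundance varies with growth anyway. That matters for comparing yields, but the normalizer cancels from a ratio within one extract.

Then I wonder about seven days at 37 °C, during which some C7–C12 intermediate could continue to products such as flavokermesic acid. That would make SEK4 undercount the desired closure, particularly with ZhuJ present. It could change the apparent size of ZhuI's effect, but wouldn't explain it away.

So, with the five to one favouring SEK4, I'd be comfortable concluding that the synthase makes octaketides in your host and that ZhuI steers their first closure towards C7–C12 without needing ZhuJ. SEK4 rises from about 50% to 83% of these two products, which shows substantial but incomplete control. I wouldn't call ZhuJ inactive, because it acts on the second ring, which this ratio doesn't test. For its contribution, and for pigment yield, I'd look at flavokermesic acid in the same extracts.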